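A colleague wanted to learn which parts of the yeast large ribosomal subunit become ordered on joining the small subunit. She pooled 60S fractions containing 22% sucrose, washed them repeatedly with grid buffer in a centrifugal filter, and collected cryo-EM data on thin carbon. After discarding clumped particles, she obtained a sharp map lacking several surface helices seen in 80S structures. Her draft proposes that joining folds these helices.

The repeated washes left free subunits with almost no sucrose. That improves contrast, but it can also promote clumping and disorder exposed rRNA while sparing the core. Neither the carbon nor the sharp map excludes such damage, so the folding claim needs a control.

She should mix one volume of fresh fractions with five volumes of buffer containing 10% sucrose, which gives 12%. She should then concentrate to about 2 µM without washing, and dilute tenfold into sucrose-free grid buffer just before freezing, leaving 1.2%.

Next she should reconstruct both samples from the same number of particles and filter both to about 6 Å. Any helix that reappears can be ordered without the small subunit. She should also check whether the absent helices share a face that could have touched an interface. Persistent weakness is compatible with real motion, particularly in expansion segments and the L1 stalk.

These amounts come from limited experience with human 60S, so she should try neighbouring concentrations for yeast, watching clumping and contrast.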